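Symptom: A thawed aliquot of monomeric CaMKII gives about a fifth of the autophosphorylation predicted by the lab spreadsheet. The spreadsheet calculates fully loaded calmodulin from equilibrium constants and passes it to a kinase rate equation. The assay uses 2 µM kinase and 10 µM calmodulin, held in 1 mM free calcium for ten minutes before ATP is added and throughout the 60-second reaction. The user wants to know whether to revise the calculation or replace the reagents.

An equilibrium loading calculation can overpredict phosphorylation by roughly two orders of magnitude when calcium is scarce, below about 50 µM, and the reaction lasts only seconds. Here, free calcium stays at 1 mM and has ten minutes to bind. Both calmodulin lobes are full before ATP arrives, so that explanation does not apply.

Keep the spreadsheet's loading calculation and check the materials. Repeat the assay with fresh ATP, measure the soluble kinase concentration, and run a known good aliquot in parallel. Replace the suspect stock if it alone remains low.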